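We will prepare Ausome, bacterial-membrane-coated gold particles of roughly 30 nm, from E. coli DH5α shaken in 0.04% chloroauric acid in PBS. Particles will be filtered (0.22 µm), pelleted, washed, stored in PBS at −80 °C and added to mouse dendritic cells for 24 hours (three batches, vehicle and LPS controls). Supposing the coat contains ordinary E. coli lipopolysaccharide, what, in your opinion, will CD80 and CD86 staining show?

Storage at −80 °C in PBS without cryoprotectant stands out, since freezing concentrates salt and can aggregate gold. The membrane coat should limit this, however, and clumped particles would still settle onto the cells and present lipopolysaccharide, which survives freezing and activates TLR4 at nanograms per millilitre. Aggregation would have to hide nearly all of it to abolish the response, so at most I would expect a modest shift in potency.

All three batches should clearly raise CD80 and CD86 above vehicle at 24 hours, in both staining intensity and percentage of positive cells. At sufficient doses, this maturation response should approach that of the LPS control.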